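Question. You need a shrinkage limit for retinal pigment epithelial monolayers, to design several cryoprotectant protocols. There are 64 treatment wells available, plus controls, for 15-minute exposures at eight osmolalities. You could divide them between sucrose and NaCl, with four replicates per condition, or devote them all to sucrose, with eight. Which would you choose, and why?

Model answer. The choice is between varying how a stress is produced and repeating one version of it. Repetition reduces scatter, but leaves untouched any bias belonging to that version. Should sucrose harm this epithelium by some route besides water loss, eight replicates would give a precise underestimate of its tolerance, and unnecessarily restrict every protocol.

There is reason to suspect this, because sucrose can be harder on endothelial monolayers than NaCl at equal nominal osmolality. Even there, laboratories disagree and the mechanism is unresolved, so for epithelium the size and direction of any gap must be measured.

I would divide the wells. Prepare both series in one buffer, confirm that their osmolalities match, treat them together, and fit next-day yield separately for each. Agreement would point to shrinkage itself. Otherwise, inspect for detached cells and place the limit below the decline of whichever solute proves harsher.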